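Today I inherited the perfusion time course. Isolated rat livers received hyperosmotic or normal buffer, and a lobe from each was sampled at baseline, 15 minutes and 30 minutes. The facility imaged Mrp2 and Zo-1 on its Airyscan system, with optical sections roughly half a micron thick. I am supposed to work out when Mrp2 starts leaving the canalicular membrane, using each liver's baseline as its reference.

A section this thin can pass through open lumen in one canaliculus and microvilli in the next. Central brightness can therefore change without any transporter moving, and pairing with baseline won't cancel that. This is probably why center/cytoplasm ratios and inside/total fractions discriminate less well, although the explanation hasn't been tested.

Matching junction peaks tell me where membrane lies in focus, so I'll read Mrp2 there and skip the middle. I need perpendicular 8 µm profiles, chosen on Zo-1 alone, with peak heights within 15% and a valley below 20% of the lower peak.

My numerator, M, will be Mrp2 summed in a 0.5 µm window centered on each peak. N will cover the adjoining 0.5 µm outward, and F a 1 µm stretch of deeper cytoplasm, again on both sides. Internalization should pull M/(N + F) down.

I'll compare changes from baseline between buffers, counting livers as replicates. Since the instrument is new to me, I'll first confirm that baselines agree and that tissue with known retrieval scores lower.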